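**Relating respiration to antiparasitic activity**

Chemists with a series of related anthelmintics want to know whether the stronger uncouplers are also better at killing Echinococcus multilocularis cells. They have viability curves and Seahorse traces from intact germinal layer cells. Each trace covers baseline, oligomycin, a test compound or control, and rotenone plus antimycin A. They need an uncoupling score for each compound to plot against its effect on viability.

The score follows from what the instrument measures.

1. Write a well's oxygen consumption as **R = M + N**, where M is mitochondrial and N is everything else. Only the sum is observed.
2. If rotenone plus antimycin A blocks a fraction f of M, the remainder is **(1 − f)M + N**. Subtracting it from R gives **fM**, which equals M only when inhibition is complete.
3. In these cells f can be near zero, even though FCCP stimulates respiration and depolarizes the mitochondria. The subtraction then returns almost zero whatever M is. Dividing by it magnifies noise, which could hide or fabricate a relationship with killing.
4. This behaviour has one laboratory's support and no established cause. Check inhibitors against vehicle, validating the stocks on mammalian cells. A clear inhibited plateau permits the usual correction, while a flat trace means omitting it.
5. Now take the readings immediately before and after the test compound, following oligomycin. If N stays constant, **R after − R before = ΔM**, so N cancels without being measured.
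6. Both this difference and the starting rate scale with the amount of cells. Dividing removes that factor, giving **score = (R after − R before) / R before**. The denominator must be well above cell-free background. The score describes the change relative to total consumption and leaves M undetermined.
7. The response depends on dose, so titrate each compound, with FCCP and DMSO on every plate, in at least three independent experiments. Record both peak score and its concentration.
8. Step 5 assumed constant N, but a compound might stimulate other oxygen-consuming reactions. Confirm depolarization by treating for one hour, starting at 10 µM, adding 0.1 µM TMRE for 30 minutes, washing, and imaging about 30 aggregates per condition. Integrated fluorescence divided by area should fall relative to DMSO.

For confirmed compounds, plot both peak score and peak concentration against killing potency.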